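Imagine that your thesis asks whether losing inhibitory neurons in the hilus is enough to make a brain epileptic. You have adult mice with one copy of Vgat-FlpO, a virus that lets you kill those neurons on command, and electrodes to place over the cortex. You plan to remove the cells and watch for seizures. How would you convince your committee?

Record for a week before you give that command, and spare some carrier littermates that had the very same operation. Why? In an affected colony, about half these animals seize after surgery with the neurons still there. Look only afterward, and you'll take credit for epilepsy they already had.

So let them heal for two weeks, take your baseline, and follow both groups through treatment and four weeks more. Nobody has pitted this against other designs, but it does uncover earlier seizures. If you find them, compare how much each group changes, and tell your committee at most that ablation made the epilepsy worse.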